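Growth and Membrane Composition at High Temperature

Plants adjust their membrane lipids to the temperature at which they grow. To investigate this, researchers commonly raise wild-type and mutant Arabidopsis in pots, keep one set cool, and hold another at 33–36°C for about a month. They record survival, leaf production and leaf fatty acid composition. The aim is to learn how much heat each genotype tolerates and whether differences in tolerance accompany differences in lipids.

The decisive precaution is to keep relative humidity at 80% or higher throughout the hot period. Under such conditions, vegetative growth continues up to about 36°C. At an ordinary 60%, plants may stall or die several degrees lower, however faithfully they are watered. Relying on transpiration to cool them probably fails because hot, dry air removes water faster than the roots supply it.

Begin by running the chamber hot with a logger at canopy level. If it cannot sustain 80%, use a humidifier or vented covers, then measure the temperature again.

Next, choose control conditions with a similar vapor pressure deficit. For temperature T in °C and percent humidity RH, the deficit in kPa equals 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100). Thus 34°C at 80% pairs well with 20°C at 55%, both being near 1.1 kPa.

Start the seedlings with seven days at 17°C, using continuous light of 120–150 µmol m⁻² s⁻¹, and then transfer them. Count leaves regularly. Where growth fails, vary humidity at the same temperature before attributing the failure to genotype. Raise seed parents separately, because seed production requires temperatures below about 34°C.

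Sample expanded rosette leaves after 25–30 days. The 18-carbon fatty acids respond more slowly than the 16-carbon ones, so a first-week sample misses much of the adjustment.

Finally, quantify fatty acid methyl esters by gas chromatography. Multiply each mol% by its number of double bonds, sum, and divide by 100. In wild type, this double bond index should drop from about 2.4 at 17°C to 1.5 at 36°C, as 18:3 and 16:3 give way to 18:2 and 16:0.

Treat 80% as a provisional minimum drawn from practice, test it locally, and always report it with the temperature. It does not extend to other species, enclosed agar plates or brief heat shocks.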